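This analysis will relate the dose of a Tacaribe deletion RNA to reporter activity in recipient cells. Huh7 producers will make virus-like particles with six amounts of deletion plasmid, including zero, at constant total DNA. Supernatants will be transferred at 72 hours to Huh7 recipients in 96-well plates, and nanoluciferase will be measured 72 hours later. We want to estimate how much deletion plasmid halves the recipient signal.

The primary curve will come from untransfected recipients. Pre-transfecting 15 ng nucleoprotein (NP) and 55 ng polymerase (L) plasmid per well increases counts but erases most of the visible inhibition, although less minigenome is supplied. An active RNA could therefore appear inert. Recipients treated that way will provide a secondary curve only.

Before fitting, we will require zero-dose supernatant, tested undiluted and diluted 3-, 10- and 30-fold, to give correspondingly falling signals in untransfected recipients. Endpoint counts must also stand clearly above those from no-L producer supernatant and from spare wells read straight after the post-uptake wash. Failing that, we will pilot helpers at the producer dose per unit area and titrate to the lowest clearly readable level, checking dilution response and sensitivity to a known inhibitory deletion RNA.

Background-subtracted signals will be divided by the matched zero-dose value and fitted against plasmid dose. This ratio combines reduced delivery with any continuing interference. Once untransfected recipients qualify, we will report their half-inhibitory dose as the overall effect after transfer.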